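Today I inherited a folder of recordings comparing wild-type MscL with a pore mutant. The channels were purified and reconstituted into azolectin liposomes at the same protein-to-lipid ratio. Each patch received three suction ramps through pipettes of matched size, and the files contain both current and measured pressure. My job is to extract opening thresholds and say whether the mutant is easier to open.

Are three ramps enough? I would doubt it for cell-attached patches on mammalian cells. There, early suction often evokes small, partial bursts at similar pressures for different variants, probably because the cytoskeleton resists stretch. A mutation's effect may show only after repeated cycles bring out full responses.

These channels are purified protein in a lipid bilayer, however. There is no cytoskeleton to loosen, so I have no reason to ask for extra cycles or set the first ramp aside. The ordinary analysis applies.

I will check that each seal held and that the current returned to baseline after release. For every acceptable sweep, including the first, I will read the measured pressure at the first channel opening, with the construct labels hidden. Then I will average within each patch and compare the two groups, counting each patch once and checking that the result holds across reconstitutions. Pipette geometry still affects the tension produced by a given pressure, so I will state the pipette size alongside the threshold difference and its confidence interval.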